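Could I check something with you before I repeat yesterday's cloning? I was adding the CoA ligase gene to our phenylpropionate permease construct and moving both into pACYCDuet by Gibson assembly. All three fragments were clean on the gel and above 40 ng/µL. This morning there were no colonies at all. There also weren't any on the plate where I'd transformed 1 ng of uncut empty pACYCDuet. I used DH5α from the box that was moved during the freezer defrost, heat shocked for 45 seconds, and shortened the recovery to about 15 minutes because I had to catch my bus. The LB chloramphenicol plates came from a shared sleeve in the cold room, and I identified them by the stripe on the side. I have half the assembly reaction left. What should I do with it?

Keep it at minus 20 °C until your control transformation works. A nanogram of uncut pACYCDuet should give hundreds of colonies or more, so the blank control points to the transformation or plates, and your assembly may be fine.

My first suspect is the cells, since partial thawing during a defrost can cost orders of magnitude in competence. The short recovery probably made things worse, because chloramphenicol blocks translation and cells need time to make the resistance enzyme before plating. The other possibility is that the stripe means a different antibiotic or concentration.

You can separate these overnight. Transform 1 ng of uncut vector into both the moved cells and a trusted batch. Give them 30 minutes on ice, 30 to 45 seconds at 42 °C, two minutes on ice and a full hour shaking in SOC at 37 °C. Spread equal amounts of each on the shared plates and on fresh ones containing 25 µg/mL chloramphenicol.

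If only the trusted cells work, replace the moved box. If only the fresh plates work, blame the sleeve, and if everything grows well, it was the recovery. Should nothing grow, check the plasmid stock and test the cells with pUC19 on ampicillin.

Once the control gives you roughly 10,000 colonies per ng or better, allowing for the fraction plated, transform 2 µL of assembly into 50 µL of cells. Spin them down gently after recovery and plate the lot. With commercial high efficiency cells, I'd do this alongside today's controls, as you should have enough for several attempts. Only remake the assembly if it fails beside a good control. In that case, check the overlaps and use 50 to 100 ng of vector with a twofold molar excess of each insert for an hour at 50 °C.

If the bus looms again, ask someone to plate for you so the cells get their hour.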